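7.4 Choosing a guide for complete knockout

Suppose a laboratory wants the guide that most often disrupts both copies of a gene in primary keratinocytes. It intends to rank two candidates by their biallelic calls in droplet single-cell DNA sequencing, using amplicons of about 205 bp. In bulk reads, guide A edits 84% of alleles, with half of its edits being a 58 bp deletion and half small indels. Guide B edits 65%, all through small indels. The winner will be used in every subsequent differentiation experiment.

The ranking is fair only if both guides' alleles are detected equally well. Short droplet amplicons can lose deletions exceeding about 40 bp, even with both primer sites preserved. Guide A's deletion leaves 147 bp, below the roughly 170 bp at which recovery becomes doubtful.

Begin by forecasting reported editing as E × (1 − L), where E is bulk editing and L is the long-deletion share of edits. Guide A falls to 42%, whereas B stays at 65%. Biallelic calls suffer more, because both edits must be seen. If alleles were edited independently, A would yield about 70% biallelic cells, yet show two detectable edits in only about 20%, against B's 40%. The better guide could lose.

These are rough forecasts from sparse evidence. Before choosing, run both assays on the same guide A population and compare indel-length histograms. If the long deletion is selectively depleted, inspect junction reads and uncalled cells, and try a longer amplicon. Rank by biallelic calls only once that allele is demonstrably recovered.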